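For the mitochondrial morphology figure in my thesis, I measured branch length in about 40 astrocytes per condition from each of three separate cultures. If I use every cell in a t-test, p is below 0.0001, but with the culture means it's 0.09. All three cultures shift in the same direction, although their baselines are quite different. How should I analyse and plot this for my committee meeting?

Use a paired t-test on the culture means, with n = 3, assuming each culture supplied both conditions. Cells within a culture aren't independent, so the tiny p-value overstates your evidence. Pairing removes the baseline differences, and if the effect is proportional, analyse log-transformed means.

Show a SuperPlot, with individual cells as faint dots coloured by culture, large symbols for the means, and lines joining each pair. Report the effect size, its 95% confidence interval and the exact p-value.

If 0.09 already came from a paired test, tell your committee that the direction is consistent but the estimate is imprecise. Use these data to plan a fixed number of further cultures, which will help much more than measuring extra cells.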